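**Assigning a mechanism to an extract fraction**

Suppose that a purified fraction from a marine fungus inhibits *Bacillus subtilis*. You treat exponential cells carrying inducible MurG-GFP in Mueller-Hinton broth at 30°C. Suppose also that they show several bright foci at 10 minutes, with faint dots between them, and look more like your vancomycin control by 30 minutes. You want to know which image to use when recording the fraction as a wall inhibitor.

**Diagnosis.** Neither image justifies that entry. Valinomycin also creates bright MurG foci, with small ones that fade as exposure lengthens, and it leaves wall synthesis running. A late resemblance to vancomycin is therefore not enough.

**Remedy.**
1. Treat GFP-MreB cells at an OD600 of 0.3, aiming for 50–70% growth reduction without lysis.
2. At both times, merge two images collected 30 seconds apart. Look for displacement of unclustered MreB at the membrane, and disregard aggregates and detached protein.
3. Run 0.5 µg/mL vancomycin and 0.8 µg/mL nisin as references for arrest. For continued motion, use 10 µg/mL valinomycin in 300 mM KCl, beside an untreated KCl culture.
4. Test depolarization with GFP-MinD and with 1 µM DiSC3(5) in 1% DMSO. MinD alone can give false positives.
5. Cite the faint dots as support only if the three reference patterns can be told apart blind.

**Resolution.** If MreB halts, record stalled wall synthesis. If it moves and both potential assays respond, record depolarization with continuing wall synthesis.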